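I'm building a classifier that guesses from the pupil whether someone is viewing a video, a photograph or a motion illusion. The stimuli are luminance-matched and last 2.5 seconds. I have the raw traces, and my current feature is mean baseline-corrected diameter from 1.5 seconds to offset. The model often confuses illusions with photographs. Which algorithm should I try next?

Change the features first. Categories can separate around 350-500 ms after onset, when illusions may trigger a short constriction. By 1.5 seconds, a recovering pupil can resemble one viewing a photograph.

Give your existing model the baseline-corrected mean over 0-2.5 seconds and the slope of a line fitted to diameter over about 400-650 ms. That interval is not firmly established, so confirm it using training traces only. Then test look-alike patterns that appear stationary, matching colour, luminance, contrast and spatial frequency. If they get labelled as illusions, the model may be detecting image properties.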